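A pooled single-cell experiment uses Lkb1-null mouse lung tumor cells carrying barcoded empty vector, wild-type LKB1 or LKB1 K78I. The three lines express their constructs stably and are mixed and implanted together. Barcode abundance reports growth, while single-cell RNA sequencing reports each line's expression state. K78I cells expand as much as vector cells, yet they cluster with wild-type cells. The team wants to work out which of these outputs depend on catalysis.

These data arise in two stages: an allele supplies some kinase activity, and the cell converts that activity into a response. Set wild-type activity to 1 and knockout activity to 0. As an illustration, let a purely catalytic response be a/(K + a), where a is activity and K is the activity giving half the maximal response. Relative to wild type, rescue is then

R = a(1 + K)/(K + a).

If a is zero, R is zero, so any rescue would need a noncatalytic explanation. But K78I, despite its kinase-dead label, reportedly keeps roughly 10% activity. With a = 0.1, a sensitive response with K = 0.01 gives R near 0.9, while a demanding one with K = 10 gives about 0.1. One allele thus produces a split without any scaffolding. This is how K78I could restore transcription, and even anti-PD-1 sensitivity, while looking null for growth. Sequencing more cells cannot separate the explanations. Setting a to zero can.

1. Add barcoded D194A, which lacks the magnesium-binding aspartate and is inactive. Match LKB1 protein levels before pooling.
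2. Measure phospho-SIK or phospho-AMPK in each line against vector. Dilute wild-type lysate into knockout lysate to confirm detection below 10% of normal.
3. For each output, calculate R = (mutant − vector)/(wild type − vector). For transcription, aggregate cells by barcode within each tumor and use log expression of genes that wild type clearly changes. As the equation shows, R does not measure activity.
4. Read rescue by K78I alone as a low activity requirement, by neither mutant as a higher requirement, and by both as support for kinase independence. Expect D194A to resemble the knockout transcriptionally.
5. Confirm that any mutant that fails still localizes normally and binds STRAD and MO25.

The K values above are illustrative. Real thresholds remain inferred until you titrate activity.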